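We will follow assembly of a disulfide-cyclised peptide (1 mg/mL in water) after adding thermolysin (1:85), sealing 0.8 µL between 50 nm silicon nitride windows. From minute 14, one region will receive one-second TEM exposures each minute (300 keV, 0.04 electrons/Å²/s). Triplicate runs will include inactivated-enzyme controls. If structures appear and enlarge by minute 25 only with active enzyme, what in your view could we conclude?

The electron beam does more than form the image, since radiolysis of water produces species that can open disulfides. Twelve exposures total about 0.5 electrons/Å², which is low for TEM but still roughly 2 MGy, so chemical damage cannot be dismissed on dose alone. However, the inactivated-enzyme control contains the same disulfide and receives the same exposure. If beam-driven ring opening were sufficient, structures should appear there too. The remaining possibility is that assembly needs both cleavage and irradiation. That is less likely, because proteolysis within the ring already releases the cyclic constraint, and the enzyme has 14 minutes to act before imaging. Beam effects on growth rate or shape are more plausible than the beam being essential.

The silicon nitride windows can adsorb peptide and enzyme, nucleate structures and restrict diffusion in the thin liquid layer. Any concentration by evaporation during loading would also favour assembly. These influences are shared with the control, so they cannot readily explain its remaining empty, although they could substantially change when and where structures form.

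Thermolysin is itself a protein that can autolyse or aggregate, and it brings some salts with it. Taking 1:85 as a mass ratio, it is present at only about 12 µg/mL, making it a poor source of sustained growth beside the peptide. Heat-inactivated enzyme would, if anything, be more prone to aggregate. Inactivation with a chelator would introduce an extra difference, but the small amount needed is unlikely to block peptide assembly itself.

The result would support the conclusion that thermolysin activity triggers assembly of this peptide, most likely by cleaving the ring, with growth visible by minute 25 under these liquid-cell conditions. It would not establish the cleavage site or the kinetics in bulk solution. A single final image of a previously unexposed region would show how much the repeated imaging influenced growth.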